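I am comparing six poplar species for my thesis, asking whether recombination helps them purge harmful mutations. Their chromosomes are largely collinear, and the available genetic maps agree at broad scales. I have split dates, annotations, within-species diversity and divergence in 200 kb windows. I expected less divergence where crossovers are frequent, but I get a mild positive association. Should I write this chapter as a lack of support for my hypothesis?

Not yet. Your estimate pools chromosome interiors with ends, where GC-biased gene conversion may accelerate substitution. Dropping the ends can turn a positive association negative.

Start by drawing divergence profiles from the youngest split to the oldest. Look for ends that rise progressively. If your fast regions lie elsewhere, trimming is inappropriate.

Next, calculate Cov(divergence, recombination) per pair, once across the chromosome and once across its central 50%. Shift the boundaries around the start of the rise to see whether the sign holds. Graph both against split time. Ancestral diversity supplies the intercept, while the slope is about 2·Cov(substitution rate, recombination). For error bars, draw one set of blocks per bootstrap replicate and use it for all pairs.

Your hypothesis predicts a central covariance that sinks further below zero with age. Check that the decline far exceeds present-day diversity–recombination covariances and survives adjustment for exons and GC. Even then, mutation rate variation remains possible.

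Other groups have had mixed results, so verify this chromosome by chromosome and show both versions in the chapter.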